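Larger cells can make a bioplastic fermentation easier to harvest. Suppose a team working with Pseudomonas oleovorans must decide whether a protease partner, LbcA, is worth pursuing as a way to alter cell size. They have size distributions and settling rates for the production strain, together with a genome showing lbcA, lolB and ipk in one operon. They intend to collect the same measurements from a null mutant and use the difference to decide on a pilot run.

Most people would start with an unmarked in-frame deletion. Here that could mislead the pilot decision, because deleting internal promoters or destabilizing the RNA can lower the essential products of lolB and ipk. The team might recover nothing and abandon a usable target, or mistake an envelope defect for LbcA's effect.

The better starting allele follows P. aeruginosa, where this gene has been replaceable by a co-oriented gentamicin cassette although not deletable in frame. Substitute aacC1 and its promoter for the coding region, facing downstream with no terminator, while conserving lolB's ribosome-binding site and start. Add gentamicin during counterselection, and establish that no vector or intact lbcA persists. Do not remove the marker for production, since viability may depend on its promoter. That mechanism is conjectural, as is transfer to this species.

Next, quantify lolB and ipk transcripts in mutant and parent, and return lbcA alone in trans. Advance LbcA as the target only if settling improves in the mutant and complementation reverses the change. Otherwise, any improvement may belong to the neighbors.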